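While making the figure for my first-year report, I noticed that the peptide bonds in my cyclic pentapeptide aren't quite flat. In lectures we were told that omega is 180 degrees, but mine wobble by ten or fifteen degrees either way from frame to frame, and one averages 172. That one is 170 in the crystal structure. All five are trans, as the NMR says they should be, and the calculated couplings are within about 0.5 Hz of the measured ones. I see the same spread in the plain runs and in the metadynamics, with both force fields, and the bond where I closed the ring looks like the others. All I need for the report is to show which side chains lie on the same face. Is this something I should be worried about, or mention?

No, this is normal. The 180 degrees from lectures is an idealisation, and real peptide bonds fluctuate by ten or fifteen degrees at room temperature. Small rings often shift the average too, as a little twist helps them close. Your 172 agrees well with the crystal's 170, and the couplings support the ensemble.

It needs no discussion, though you could write, "All five peptide bonds remained trans, consistent with the NMR data."

For the figure, take a representative frame from the most populated cluster of a plain run, since averaged coordinates can distort the geometry. Show the ring edge-on, hide the nonpolar hydrogens and colour the side chains by face. Judge the face from the direction of each alpha to beta carbon bond, because the side-chain tips move around.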